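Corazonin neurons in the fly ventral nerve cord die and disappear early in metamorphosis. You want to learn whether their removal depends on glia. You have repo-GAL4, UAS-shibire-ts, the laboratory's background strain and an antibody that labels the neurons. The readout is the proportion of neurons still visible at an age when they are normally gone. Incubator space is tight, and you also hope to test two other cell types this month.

**Question 1. Most people would first compare repo-GAL4 plus shibire with UAS-only siblings. Why is that insufficient?**

Those siblings lack the driver chromosome as well as shibire expression. GAL4, its insertion site or nearby variants might slow removal by themselves. In neuromuscular junction dismantling, repo-GAL4 without any effector can preserve upwards of half the junctions even though UAS-only siblings appear nearly normal. Most of a striking phenotype can thus be background. This behaviour is not widely confirmed, and only a driver-only cross will tell you whether it affects your neurons.

**Question 2. How should you use the limited space, and what should you calculate?**

Let the other cell types wait. Cross repo-GAL4 to UAS-shibire, and simultaneously cross each stock to the background strain. As soon as possible, also outcross a second glial driver to learn its baseline.

Grow the offspring at 18°C and shift white prepupae of all genotypes to 29°C together. Dissect at one age, using criteria fixed beforehand, and score cell bodies and neurites separately. For each score, find the proportion persisting in experimental animals and take away the larger of the two control proportions. Build the confidence interval with the animal as the sampling unit.

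**Question 3. What would you do if neurons often persisted with the driver alone, and what could you eventually claim?**

Backcross the stock or use another. If its baseline were three-quarters, even complete persistence could add only a quarter, regardless of sample size. A negligible baseline would need no remedy.

Then look for the same result with an independent, low-baseline driver, and use developmental landmarks to rule out slow metamorphosis. Image glia before removal normally finishes, remembering that changes shared with driver-only animals are not evidence of shibire action. A reproducible excess supports a glial contribution, but it shows neither how much of the removal glia perform nor that they engulf the neurons.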